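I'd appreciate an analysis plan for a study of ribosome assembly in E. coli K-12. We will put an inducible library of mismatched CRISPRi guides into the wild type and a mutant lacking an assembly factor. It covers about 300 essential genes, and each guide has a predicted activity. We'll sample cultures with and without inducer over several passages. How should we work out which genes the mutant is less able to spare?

Plan on two comparisons per gene, and let either one nominate it. The usual one is the area between the strains' fitness curves, which is reasonable for genes that respond gradually. The other is the difference in fitted fitness at zero predicted activity.

My reason comes from Mycobacterium tuberculosis. In graded screens there, certain genes are already very sensitive, become more so in the mutant and show no dose response, so area can fail to call them. It isn't established that the extra yield transfers to E. coli or your guide system, but it is worth trying as follows.

1. Calculate log2 fold changes with versus without inducer at equal numbers of generations. If your mutant grows slowly, equal hours won't achieve that.

2. Rescale predicted activity, s, to run from 0 to 1. Hold on to genes that are heavily depleted across that whole range.

3. For each gene in each strain, make a Bayesian fit of f(s) = B/(1 + exp(−H(s − M))). Here B gives the plateau, H the steepness and M the midpoint. Permit M below zero so that the curve can be almost fully depleted at its start. Let the data set f(0), since a guide predicted to be nearly inactive can still repress.

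4. Obtain the area and f_mutant(0) − f_wildtype(0). When the second is negative, the mildest knockdown is predicted to harm your mutant more.

5. Nominate a gene if either 95% posterior interval excludes zero. Don't screen the zero-activity hits by area afterwards, as that would undo the whole exercise.

6. Go back to the raw weak guides for genes nominated only at zero, because a poor fit could give a misleading intercept. Use similarly depleted guides from uncalled genes as your baseline. Several guides with consistently greater between-strain gaps point to that particular gene, as opposed to a shift across the screen.

Send your bench team the union as candidates, stating which comparison nominated each one.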